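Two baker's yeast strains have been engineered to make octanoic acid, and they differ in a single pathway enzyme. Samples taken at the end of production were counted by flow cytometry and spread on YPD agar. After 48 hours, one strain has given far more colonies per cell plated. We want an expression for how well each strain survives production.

Plate N cells, of which a fraction s can form colonies. Injured cells restart at different times, so only a fraction F(t) of those colonies is visible at time t:

C(t) = N × s × F(t).

For equal N, comparing strains gives

C₁/C₂ = (s₁/s₂) × (F₁/F₂).

Sharing an incubation time does not cancel F, because even close relatives can recover at different speeds. The better survivor may therefore look worse. Recount daily until both counts stop rising, so that each F approaches one, then calculate s = C/N. Allow five days initially, a tentative figure that your yeast counts must confirm or extend.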